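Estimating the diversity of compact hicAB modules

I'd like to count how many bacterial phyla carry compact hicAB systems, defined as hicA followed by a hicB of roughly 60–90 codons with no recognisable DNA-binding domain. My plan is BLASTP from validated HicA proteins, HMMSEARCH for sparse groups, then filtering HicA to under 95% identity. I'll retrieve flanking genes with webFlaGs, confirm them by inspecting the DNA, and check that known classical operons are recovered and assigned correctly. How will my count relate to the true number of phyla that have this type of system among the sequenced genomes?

One thing that could inflate your count is a classical hicB broken by a premature stop or frameshift, leaving a short annotated protein. A single such case could add a phylum. However, your DNA inspection is the right safeguard: the lost DNA-binding domain would usually remain recognisable in a downstream reading frame, and contig-end truncations would be obvious. The 60–90 codon length also fits an intact HicA-neutralising domain. Provided you translate beyond the stop, broken genes are unlikely to contribute much, much less create the whole class.

Losses are more likely. Both genes are small, so they can go unannotated, and protein searches and webFlaGs depend on annotation. Divergent HicA proteins can also escape detection, although HMMSEARCH reduces that. Recovering classical operons does not measure these losses. Still, you need only one good locus per phylum, so they matter mainly where genomes or examples are scarce.

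The 95% filter could discard a phylum's only compact example, but that requires a nearly identical HicA in another phylum or beside a classical hicB. This should be uncommon, and checking the discarded cluster members is easy.

Your count should be a sound, somewhat conservative estimate of the true number, capturing phyla where the system is common and missing some where it is rare. Report it as “at least N phyla” under a stated taxonomy, run TBLASTN on apparently negative phyla, and check the contig's taxonomic assignment wherever a phylum rests on one locus.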